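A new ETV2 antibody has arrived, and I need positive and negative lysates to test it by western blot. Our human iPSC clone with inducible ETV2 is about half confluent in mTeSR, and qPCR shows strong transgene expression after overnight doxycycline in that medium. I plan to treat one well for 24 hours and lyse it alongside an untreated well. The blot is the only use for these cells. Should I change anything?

Your plan is fine as it is. Medium and confluence become important when this kind of line is used to make endothelial cells. For that purpose, mTeSR tends to leave about a fifth of cells unconverted, LaSR can leave most unconverted, and added insulin reduces purity. Three days in plain DMEM/F12, starting near confluence, usually gives a cleaner population whose numbers can be restored later. Other groups have had mixed outcomes, so check by CD31/CD144 staining before adopting that approach.

You will lyse at 24 hours and need only ETV2 protein. Endothelial purity has no bearing on that, and you already know the transgene turns on in mTeSR. Unsupplemented medium would only cost you material.

Feed both wells fresh mTeSR and add 1 µg/mL doxycycline to one. The next day, wash with cold PBS, lyse in a buffer that extracts nuclear proteins, and include protease inhibitors. Load equal amounts of protein and probe for ETV2 and a loading control. Look for a doxycycline-dependent band near the size expected for your construct.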